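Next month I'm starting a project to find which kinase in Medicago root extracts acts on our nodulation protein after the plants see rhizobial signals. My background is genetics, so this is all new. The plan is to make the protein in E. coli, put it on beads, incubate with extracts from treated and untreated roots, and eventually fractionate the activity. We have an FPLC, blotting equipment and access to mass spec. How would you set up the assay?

I'd incubate 2 to 5 µg of bead-bound GST fusion with 50 to 100 µg of fresh, desalted extract, prepared with protease and phosphatase inhibitors and PVPP. Use 25 mM HEPES pH 7.5, 10 mM magnesium chloride, 1 mM DTT and 50 µM ATP with 5 µCi gamma-32P ATP for 20 minutes at 25°C. Wash, run a gel and expose. Without radioactivity, use ATP-gamma-S, PNBM alkylation and a thiophosphate ester antibody.

Include GST alone, no extract and boiled extract. Harvest 0, 10, 30 and 60 minutes after Nod factor or mock treatment. Try calcium versus EGTA, and test membranes too, since symbiotic receptor kinases sit there.

Once induction is reproducible, map the site, fractionate by anion exchange then gel filtration, and use mass spec to find kinases tracking the activity. E. coli can phosphorylate your protein too. Both labels ignore that phosphate, but site maps and phospho-antibody blots don't, so run unincubated protein from the same batch alongside and count only signals that appear or increase.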